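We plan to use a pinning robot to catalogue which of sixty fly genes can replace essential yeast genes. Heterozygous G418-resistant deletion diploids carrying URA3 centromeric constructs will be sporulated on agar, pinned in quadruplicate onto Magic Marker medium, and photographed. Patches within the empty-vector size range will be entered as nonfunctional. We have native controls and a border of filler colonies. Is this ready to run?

Each patch merges the growth you care about with anything else that gets through selection. Once two sources are summed into one measurement, a small contribution from one can disappear within the variation of the other.

A fly gene supporting slow growth could thus land in your empty-vector range in all four positions, and your catalogue would exaggerate how many genes have lost compatibility. On spread plates, Magic Marker selection can miss about a third of genuine replacements, and sometimes yeast's own genes. Background is probably part of the explanation, but the data are sparse and not all labs agree. Whether pinned patches share the problem needs checking.

Run the robot as a first pass, but hold back every "nonfunctional" entry until you have dissected that construct, regardless of how its native patch grew. Budget for thirty genes or more, each with both controls. Start with twenty tetrads on nonselective agar, allow about a week, and keep going until roughly fifteen wild-type spores have the plasmid.

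Score small and third survivors as rescued when they are G418-resistant, grow without uracil and cannot grow on 5-FOA. Enter a negative only if these are absent and both controls behave in tetrads, and list patch and dissection results separately.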